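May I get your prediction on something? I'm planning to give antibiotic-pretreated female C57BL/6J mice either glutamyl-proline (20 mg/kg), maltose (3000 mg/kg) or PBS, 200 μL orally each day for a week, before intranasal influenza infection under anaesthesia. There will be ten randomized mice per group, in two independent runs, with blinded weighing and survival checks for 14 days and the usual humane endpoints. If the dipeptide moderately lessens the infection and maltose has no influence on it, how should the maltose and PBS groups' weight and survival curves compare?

I'd expect the maltose and PBS curves to overlap, apart from ordinary sampling noise, with the dipeptide group losing less weight and probably surviving better than either.

The thing that makes me pause is the maltose dose, since 3000 mg/kg sounds large enough to affect weight or health by itself. For a 20 g mouse, though, it is 60 mg a day. That provides about 0.24 kcal against a daily intake of roughly 10–12 kcal, or around 2%, which is too little to build a useful reserve or displace much food.

What about the gut? Putting 60 mg in 200 μL makes a 30% solution, which is hypertonic, but it is a small bolus comparable to the sugar load in an oral glucose tolerance test. Maltose is rapidly split by the mouse's own intestinal enzymes and absorbed as glucose, so antibiotic treatment doesn't remove the means of digesting it. I'd expect a brief rise in blood glucose, with no sustained diarrhoea or weight loss. Dosing also finishes before infection, whereas influenza weight loss develops over the following several days. The antibiotics, handling, dosing volume and anaesthesia are shared by all groups, so those won't separate the curves either.

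With a typical challenge, then, both maltose and PBS mice should start losing weight around days 2–4, reach their lowest point around days 7–9, and recover during the second week if they survive. Those timings are rough and depend on the virus and dose. Humane endpoints should be reached at similar times and in similar proportions.

With ten mice per group, a difference of two or three survivors in one run can easily arise by chance, and late weight averages will wobble as animals drop out. Across the two runs, I'd expect no consistent advantage or disadvantage for maltose over PBS.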